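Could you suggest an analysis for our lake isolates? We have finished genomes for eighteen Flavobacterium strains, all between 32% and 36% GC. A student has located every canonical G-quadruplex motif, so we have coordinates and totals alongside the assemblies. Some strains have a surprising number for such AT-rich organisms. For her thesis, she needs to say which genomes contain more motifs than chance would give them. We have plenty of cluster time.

The chance of forming a motif rises very steeply with guanine content, so a few G-rich stretches can supply much of an AT-rich genome's total. Such stretches often extend a kilobase or more. Genome-wide randomization erases them and can make an ordinary count look remarkable. Your list of enriched strains may therefore depend mainly on how far bases are allowed to move.

1. Generate about 1,000 dinucleotide-preserving shuffles of each whole contig, for reference only.

2. Generate the deciding set by shuffling within consecutive, non-overlapping 1-kb windows, again keeping dinucleotides, and reassembling them in their original order. Make about 1,000, and be prepared to lose most of the strains that passed the first test.

3. Repeat at 200 bp, since the best width is unsettled. Bear in mind that narrow windows may hide a true excess, because a motif's guanines raise its own background.

4. Apply one scanner to both strands of everything. If b of N randomizations match or exceed the real count, p = (b + 1)/(N + 1). Tabulate counts and log2((observed + 0.5)/(null mean + 0.5)). Do not substitute length × (GC/2)^12, which runs low for genomes like yours.

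5. Plot the density of runs of at least three guanines around motifs, leaving out the motifs themselves. Use 200-bp bins to 1 kb and divide by the genome average. A broad shoulder, such as twice the average, reveals patches that the reference shuffle misses.

6. Collapse recurring motif sequences to one copy and see whether any excess remains.

7. Should she want to argue for selection, align orthologous regions among close relatives and compare retention of guanine runs inside motifs with that of other runs in those regions.

The thesis should call a strain enriched only on the 1-kb result. Motifs in the other strains may still have functions, and these counts cannot tell her what folds in vivo.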